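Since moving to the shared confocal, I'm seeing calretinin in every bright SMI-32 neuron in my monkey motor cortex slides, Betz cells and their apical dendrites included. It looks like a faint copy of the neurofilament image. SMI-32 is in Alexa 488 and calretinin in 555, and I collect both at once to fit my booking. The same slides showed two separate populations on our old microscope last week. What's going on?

This is almost certainly Alexa 488 bleeding into your 555 channel. Its emission tail reaches that detector, so simultaneous collection turns bright SMI-32 into a faint copy in the calretinin image. To confirm it, image a Betz cell and switch off the 555 excitation laser, leaving everything else unchanged. The copy should remain while the real calretinin cells largely disappear.

1. Scan sequentially, with only one laser and its matching detector active at a time. Line switching is usually the most convenient. It roughly doubles scan time, which you can recover with less averaging, bidirectional scanning or a tighter field.

2. Check the detection windows, since a shared instrument may load someone else's settings. Start around 500 to 540 nm for Alexa 488 and 575 to 630 nm for 555.

3. If you must collect simultaneously, turn down the 488 laser and move the red window to longer wavelengths. Any remainder can be unmixed using single-stained slides imaged at identical settings, provided nothing is saturated.

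If the copy survives sequential scanning, make sure the 488 line really is off during the red scan. Your slides shouldn't need restaining, but reimage any fields you planned to use for colocalization.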